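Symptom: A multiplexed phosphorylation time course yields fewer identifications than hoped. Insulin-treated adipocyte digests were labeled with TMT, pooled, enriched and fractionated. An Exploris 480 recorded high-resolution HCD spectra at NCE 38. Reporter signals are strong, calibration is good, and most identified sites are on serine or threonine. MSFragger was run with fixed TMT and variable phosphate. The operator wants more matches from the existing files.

Likely cause: The energy that releases strong reporters also ejects most phosphates, so the search expects fragments that are largely missing.

Remedy: Keep the TMT settings, but clear phosphate from the variable modifications. In labile mode, supply 0, 79.96633, 159.93266 and 239.89899 as offsets limited to S, T and Y. Use delta mass localization, a −18.01056 fragment remainder and neutral loss removal, with no diagnostic or peptide remainder ions. Have the shifts reported as variable modifications, rescore with Percolator and filter at 1% FDR. Place sites using PTMProphet's lability mode without the phosphoric acid neutral loss.

Do not restore variable phosphate for multiply phosphorylated peptides, because their total offset is enough to identify the sequence.

What to expect: Matches may rise by nearly a third over the original search. With TMT, the lead over using offsets and variable phosphate together is only a few percent, and unique peptides will grow much less than spectra. These margins rest on limited evidence, so confirm them on a few fractions at the same FDR and phosphate limit.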